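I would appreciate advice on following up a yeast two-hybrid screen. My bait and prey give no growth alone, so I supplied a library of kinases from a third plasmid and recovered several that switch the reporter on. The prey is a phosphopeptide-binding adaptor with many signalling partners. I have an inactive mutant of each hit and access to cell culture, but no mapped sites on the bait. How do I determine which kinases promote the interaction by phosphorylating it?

Compare active and dead kinase in mammalian cells for every reproducible, prey-dependent hit, including those whose dead mutant still supports yeast growth. It is tempting to eliminate these, but a kinase can both bridge bait to prey and phosphorylate the bait. When the bridge suffices to trigger a sensitive reporter, the catalytic contribution is invisible. An adaptor that binds many kinases makes this a particular concern.

To prepare, repeat the yeast assay with dead-kinase and empty-prey controls. Reject only hits that are irreproducible or grow without prey. Growth with a dead mutant means that activity is unnecessary in yeast and phosphorylation remains undetermined. Also check by co-immunoprecipitation whether each kinase, active and dead, binds the prey. A positive result makes bridging credible without excluding catalysis.

For the main comparison, co-express the bait with active kinase, dead kinase or empty vector, and verify similar expression. Make two measurements in replicate. First, immunoprecipitate the bait and divide its phosphoprotein stain intensity by its total protein intensity, which works without mapped sites. Second, pull bait out of equivalent lysates with immobilized recombinant prey, and express the amount bound relative to input.

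A kinase goes forward if its active form exceeds both controls on both measurements by more than the replicates vary. Describe failures as "not detected", because a general stain may overlook one site on a heavily phosphorylated bait.

Next, titrate active and dead kinase in a functional assay. Here the yeast result helps set the order, since candidates that required activity and do not bind the prey give the clearest evidence.

Support for this masking comes from few cases, with bridging inferred, so your own comparison must show whether it affects your pair. Firm conclusions also require a non-phosphorylatable bait for the site, purified components for directness, and manipulation of the endogenous kinase for physiological relevance.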